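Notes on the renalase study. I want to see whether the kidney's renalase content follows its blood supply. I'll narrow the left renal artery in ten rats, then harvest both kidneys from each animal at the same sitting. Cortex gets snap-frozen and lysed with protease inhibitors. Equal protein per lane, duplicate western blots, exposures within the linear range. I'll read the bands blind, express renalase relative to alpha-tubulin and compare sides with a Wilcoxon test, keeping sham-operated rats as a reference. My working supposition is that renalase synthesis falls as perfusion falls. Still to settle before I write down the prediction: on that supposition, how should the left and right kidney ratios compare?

Pairing kidneys within a rat cancels whatever reaches both equally, so the question is what differs between sides besides perfusion.

Narrowing a renal artery activates the renin-angiotensin-aldosterone system, which might alter renalase independently of flow. Circulating angiotensin II and aldosterone reach both kidneys, however, so their effects should largely cancel, with any shared shift showing against the shams. The cancellation is imperfect, because renin rises locally on the left while the right kidney suppresses its renin and faces any increase in arterial pressure. To erase the predicted difference, local signalling would have to raise left renalase by as much as reduced perfusion lowers it, and nothing given suggests such an opposing effect. If local angiotensin instead lowers renalase, it is one route by which poor perfusion acts, affecting the mechanism but leaving the direction intact.

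The denominator and the tissue composition could also differ. Severe, prolonged narrowing causes tubular atrophy and interstitial expansion, so equal protein need not represent equal amounts of proximal tubule, the main renal source of renalase. Hiding a halving of renalase would require tubulin per unit protein to halve as well, which is unlikely in viable cortex. Tubular loss or increased tubulin during remodelling would instead deepen the fall in the ratio. That matters when attributing its size to synthesis, particularly if the left kidney is visibly shrunken, and a total-protein stain will show whether tubulin has shifted.

On the stated supposition, with a narrowing that reduces flow for long enough for existing protein to turn over, the renalase-to-tubulin ratio should be lower in the left kidney than in the right. Most rats should give a left-to-right quotient below one, while shams should sit near one. The prediction can be written that way and tested with the paired Wilcoxon signed-rank test.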